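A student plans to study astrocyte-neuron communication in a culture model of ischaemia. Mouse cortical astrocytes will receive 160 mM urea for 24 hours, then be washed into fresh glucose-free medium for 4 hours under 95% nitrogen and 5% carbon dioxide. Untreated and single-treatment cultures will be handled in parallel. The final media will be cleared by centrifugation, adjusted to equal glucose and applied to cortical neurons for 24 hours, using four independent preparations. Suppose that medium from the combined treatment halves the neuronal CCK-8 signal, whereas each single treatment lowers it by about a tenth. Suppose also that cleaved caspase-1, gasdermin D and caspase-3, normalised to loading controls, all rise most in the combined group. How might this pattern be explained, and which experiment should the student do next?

Let's start with the arithmetic. Two independent losses of a tenth would leave about 81% of the signal, and we see 50%, so the treatments appear to interact. If we blamed astrocyte factors and were wrong, where would we have slipped?

We might have carried urea over to the neurons. But even a generous 1% carryover gives only 1.6 mM, below normal plasma levels, and urea trapped in a few microlitres of cells adds roughly a few tenths of a millimolar. The urea-only medium would carry about as much, so this is very unlikely to explain the halving.

The wash is harder to control for. Urea-loaded cells swell in fresh medium, and they might recover when fed but rupture when starved of energy. Both single treatments would look mild, and we would mistake leakage for secretion, because centrifugation leaves soluble contents behind. However, urea should leave within minutes, while astrocyte glycogen still supports ATP, so extensive rupture from the wash is not the likeliest outcome. Measuring astrocyte LDH release would check it.

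We could also overread the blots. Bulk lysates cannot show that both death pathways operate in the same cells, and residual glia could contribute the caspase-1 and gasdermin D. That limits the mechanistic claim without undermining the medium's toxicity.

Our best explanation is that urea sensitises astrocytes to oxygen-glucose deprivation, so they release factors that injure neurons, with both apoptotic and pyroptotic signalling in the recipient culture. Next we should split the conditioned media with a 3 kDa filter and test both fractions, restored to matched volume and medium, scoring neuronal death directly alongside the cleavage markers. Toxicity in the filtrate would point to glutamate or ATP, which we can test with receptor antagonists. Retained toxicity would point to proteins such as IL-1β or TNF, or to vesicles, which we can neutralise or deplete.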